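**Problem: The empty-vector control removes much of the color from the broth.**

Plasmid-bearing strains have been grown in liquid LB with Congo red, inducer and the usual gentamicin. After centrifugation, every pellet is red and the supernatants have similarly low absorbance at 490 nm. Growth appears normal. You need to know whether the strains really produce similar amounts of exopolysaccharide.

Supernatant absorbance shows how much dye left the liquid, but cannot show why. Gentamicin can precipitate Congo red, imitating binding and masking strain differences. Even an antibiotic-matched blank may lose a different amount than a culture does.

**Remedy:** Restrict gentamicin to the overnight cultures. Spin these down, resuspend in unsupplemented LB, and repeat with no gentamicin in any assay culture or control.

**Confirmation:** Support for this cause is observational and limited to liquid LB. Incubate cell-free dye broth with and without gentamicin, then centrifuge. Red sediment or reduced absorbance with the antibiotic indicates interference.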